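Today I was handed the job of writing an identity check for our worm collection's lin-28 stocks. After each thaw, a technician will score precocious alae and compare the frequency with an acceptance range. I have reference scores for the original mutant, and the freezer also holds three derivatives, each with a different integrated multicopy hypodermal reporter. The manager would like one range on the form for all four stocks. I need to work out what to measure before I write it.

First I will score each derivative beside the unmarked mutant, equally fed and staged, using DIC. Sharing an allele does not guarantee sharing its penetrance. In lin-42 nulls, scm::gfp nearly wipes out early alae while an elt-5 reporter spares them, so one reporter cannot vouch for another. I don't know whether lin-28 is affected, but if it is, a common range could reject correct stocks. Twenty animals each should expose gross suppression, with Fisher's exact test on any alae and on complete alae. Any stock that shifts gets its own range, set from a larger sample.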